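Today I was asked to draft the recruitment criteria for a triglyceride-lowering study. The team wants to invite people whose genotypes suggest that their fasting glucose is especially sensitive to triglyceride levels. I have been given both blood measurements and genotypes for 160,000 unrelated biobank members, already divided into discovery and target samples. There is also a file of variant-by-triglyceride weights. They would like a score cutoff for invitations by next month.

Ordinarily I would validate the score by multiplying it by measured triglycerides (TG), but that can succeed when the modification runs backward. If glucose modifies a genetic value g for TG, the weights learn g and my product contains about g²×glucose. Robust errors would leave that bias in place, and we could recruit on a score that answers the opposite question.

So the cutoff has to wait. I need an additive TG scan in discovery to build S_TG, which must predict TG in the target sample. With standardized additive and interaction scores for glucose, I'll test the product in:

**glucose ~ S_add + measured TG + S_int + S_int×S_TG + covariates.**

Then I'll reverse the roles, rerun both scans and adjust for two tests. Since the method rests mainly on simulations, I'll check calibration and power by simulating on our genotypes.

A forward-only signal, with a reasonably powered reverse test, would support pursuing the score, though it wouldn't prove that lowering TG helps. If only the measured-TG product is significant, I'll tell the team that their premise is unresolved.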